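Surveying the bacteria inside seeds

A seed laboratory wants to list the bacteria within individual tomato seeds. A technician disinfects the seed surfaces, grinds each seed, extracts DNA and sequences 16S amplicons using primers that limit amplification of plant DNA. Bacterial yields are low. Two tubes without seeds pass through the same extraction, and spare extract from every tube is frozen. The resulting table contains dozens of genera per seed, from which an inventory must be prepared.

Measure each taxon against the leading reagent contaminant in the same seed. Simply deleting taxa found in blanks is inadequate, because minor contaminants average one molecule per reaction or fewer and frequently miss the blanks altogether.

First divide a blank extract into about five PCRs and confirm that they share a dominant contaminant. Dividing after amplification conceals the randomness. Discard clusters below roughly 50 reads and identify the top five contaminants in each blank. Whichever is most abundant in a given seed defines that seed's level, C.

Taxa exceeding C are accepted. Those from 0.2 × C to C are likely, provided no blank contains them. Lower taxa are omitted, although some will be real. Thus, when C is 10%, the boundaries are 10% and 2%.

Low-load seeds lacking a consistent reference require replicate PCRs, with only reproducible taxa unexplained by controls retained.

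The factor 0.2 rests on limited evidence and should be checked with a diluted, staggered mock community for each reagent lot. The procedure cannot resolve a true resident that is also a dominant contaminant.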